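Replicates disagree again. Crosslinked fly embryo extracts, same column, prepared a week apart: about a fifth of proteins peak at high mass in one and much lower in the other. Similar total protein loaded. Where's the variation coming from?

My best bet is crosslinking efficiency, with complexes falling apart in the less well fixed prep. In intact embryos, dechorionation, heptane mixing and fixative age all affect it. In lysates, protein concentration during fixation matters, and equal loading won't correct that. Use fresh fixative and amine-free buffer, and standardise the amount of material, time, temperature and quench.

Next comes extraction. Heat reverses formaldehyde crosslinks, while variable nucleic acid digestion moves ribosomal, RNA-binding and chromatin proteins. Keep temperature, sonication, nuclease treatment, protease inhibitors and the clearing spin constant. Third is embryo age, so use timed collections and discard the first lay, which contains retained older embryos.

Your existing data should separate these. Overlay the UV traces and check that known monomers align, which excludes column drift or a fraction offset. Then look at which proteins move. Stable complexes such as the proteasome and CCT dropping to subunit size implicate fixation or reversal. Mostly RNA or DNA binders suggest digestion, while differences in maternal and zygotic protein abundance suggest staging. If the high peak is in the void, suspect aggregation or overfixation in that prep.

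If it is still unclear, split one collection, fix at half, normal and double strength in duplicate, and blot fractions for two shifting proteins. Choose a dose where the profile plateaus, then freeze your fixed replicates and extract them together.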